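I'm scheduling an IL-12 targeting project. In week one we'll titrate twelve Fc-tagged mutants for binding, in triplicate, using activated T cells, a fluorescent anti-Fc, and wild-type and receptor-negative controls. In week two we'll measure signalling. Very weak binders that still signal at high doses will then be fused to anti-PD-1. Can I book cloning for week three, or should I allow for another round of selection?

Your timetable rests on whether weak binding in the screen means weak binding at the destination. It may not when a screen leaves out components that normally add contacts. An IL-12 p35 mutant can look poor against IL-12Rβ2 alone and yet cling to cells, probably through IL-12Rβ1. Anti-PD-1 then contributes almost nothing, and the cloning effort is wasted.

For that to happen, part of the receptor has to be missing from the screen. Activated T cells display both chains in their own membrane, so any help from the second chain is already in your measurement. You will be selecting for lost cell binding, which is the right criterion for antibody rescue.

Book week three. Clone each chosen mutant as matched anti-PD-1 and irrelevant-antibody fusions, and go on to the usual comparison of their EC50 values.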